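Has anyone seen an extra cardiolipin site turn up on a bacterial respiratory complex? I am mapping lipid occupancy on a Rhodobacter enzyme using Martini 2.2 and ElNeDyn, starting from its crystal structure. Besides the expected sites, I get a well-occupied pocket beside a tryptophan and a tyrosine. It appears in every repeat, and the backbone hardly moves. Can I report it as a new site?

First see where those two rings point. The elastic network fixes the fold but lets side chains rotate, and one that leaves the core can create or block lipid contacts in every repeat. The evidence is limited to cholesterol on one transporter family, so test your own case.

Convert the crystal structure to beads. For each bulky residue around the pocket, measure from its tip bead to a core backbone bead, then plot that distance over time. If a residue turns outward and stays there, compare occupancy in its inward and outward frames.

Do experimental structures and atomistic runs consistently keep it inward? If so, and occupancy differs or inward frames are scarce, rerun from the crystal orientation. Hold that distance at its reference value with a harmonic spring through equilibration and all of production. Start the spring constant at RT divided by the atomistic variance of the distance, and tune it only to recover the orientation.

Check that the ring stays inward and faraway sites barely change, then report both occupancies. A pocket that persists with correctly oriented side chains is a reasonable candidate.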